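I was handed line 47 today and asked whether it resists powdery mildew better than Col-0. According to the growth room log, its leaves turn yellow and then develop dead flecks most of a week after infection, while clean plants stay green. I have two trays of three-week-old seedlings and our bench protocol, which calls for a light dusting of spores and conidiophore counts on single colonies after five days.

Those late flecks worry me. With so few spores, the tissue may still be feeding the fungus on day five, and I could wrongly call the line susceptible. More inoculum can make necrosis earlier and stronger.

I'll give both genotypes about 100 conidia/mm² and stain on day seven. Colonies will merge, so I'll divide conidiophore counts by the leaf area examined, keeping necrotic and empty fields. Lightly dusted plants will remain my comparison for early growth. That dose comes from just one mutant, so I'll confirm that flecks precede harvest by about three days.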